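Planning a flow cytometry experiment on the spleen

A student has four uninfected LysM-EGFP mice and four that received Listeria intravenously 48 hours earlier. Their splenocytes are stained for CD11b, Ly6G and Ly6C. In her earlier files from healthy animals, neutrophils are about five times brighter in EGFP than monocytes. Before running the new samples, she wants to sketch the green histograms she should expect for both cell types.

She should draw separate peaks for healthy spleens and largely overlapping peaks for infected ones, with the brightness ratio falling toward one. EGFP reports lysozyme promoter activity, which can change with activation and maturity, so the resting threshold misclassifies cells in established infection.

Evidence for this convergence is limited, and she should measure its extent. Among CD11b-positive cells, she gates Ly6G-positive, Ly6C-intermediate neutrophils and Ly6G-negative, Ly6C-high monocytes, then overlays their EGFP histograms, using identical settings for both groups. Brightness identifies a cell type only where independent markers have confirmed the separation.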